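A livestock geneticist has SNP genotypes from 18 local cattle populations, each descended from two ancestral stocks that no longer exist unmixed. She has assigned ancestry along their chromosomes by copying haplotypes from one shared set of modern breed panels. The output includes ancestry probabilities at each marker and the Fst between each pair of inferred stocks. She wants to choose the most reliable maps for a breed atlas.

**1. Most people would first sort by Fst between the stocks. Why does that fall short?**

The model recognises each stock only through modern donors. Distant stocks remain hard to separate if every breed is equally related to both. Across real populations, source Fst can therefore be almost unrelated to expected accuracy.

**2. What should she calculate instead?**

She needs the panel contrast, Rst. She assigns segments to their likeliest stock, a or b, and sets aside fits with almost no minor ancestry. She then estimates Weir–Cockerham Fst (F) between each stock and panel p, using site-specific counts and summing numerators and denominators before dividing. Rst is the mean over panels of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]).

**3. How far can she trust that ranking?**

It is a modest guide with no established cutoff, and its support comes from limited human data. Low values flag maps that may be overconfident. She should check whether one breed is closest to both stocks, and simulate admixture with the true sources withheld from the donors.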